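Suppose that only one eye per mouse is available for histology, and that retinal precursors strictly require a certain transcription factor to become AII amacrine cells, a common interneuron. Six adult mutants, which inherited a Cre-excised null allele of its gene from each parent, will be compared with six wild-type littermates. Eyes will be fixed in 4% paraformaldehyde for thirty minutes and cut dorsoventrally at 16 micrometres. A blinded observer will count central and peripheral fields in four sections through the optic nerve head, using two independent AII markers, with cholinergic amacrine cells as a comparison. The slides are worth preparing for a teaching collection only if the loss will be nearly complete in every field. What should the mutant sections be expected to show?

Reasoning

The mention of Cre makes me wonder about mosaicism, since a conditional retinal knockout can leave patches of unrecombined cells that develop normally. Could that happen here? These mice inherited an already excised allele from each parent, so the fertilized egg had no working copy. Every retinal precursor descends from that cell, and nothing depends on where or when Cre is expressed. Central and peripheral retina are therefore equally null.

Could some AII cells arise anyway, through compensation or later replacement? The requirement is stipulated to be strict, which excludes a related factor standing in. The adult mouse retina also does not ordinarily generate new neurons, and any late precursor would carry the same deletion. I see no route to a surviving population.

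Might the staining nevertheless suggest survivors? Individual AII markers can label other cells, as Prox1 does in horizontal and some bipolar cells. However, two independent markers, read together with position at the inner edge of the inner nuclear layer, should separate those from true AII cells. Thirty minutes in paraformaldehyde is ordinary for retinal immunostaining, and the wild-type littermates and cholinergic cells would expose a general technical failure.

Is one eye enough, then? Both eyes share the genotype, so the second would add little. AII cells are common and distributed across the retina, meaning that a normal field in a 16 micrometre section should contain several. Four sections from each of six animals give twenty-four per genotype, and consistently empty fields could not plausibly be a sampling accident.

Given the strict requirement, I am highly confident that the mutant sections will show essentially no AII amacrine cells in any field, central or peripheral, dorsal or ventral, in all six animals. Wild-type sections should show the usual row of labelled cells, and cholinergic amacrine cells should remain in the mutants unless they separately need the same factor. Go ahead and prepare the slides as planned.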